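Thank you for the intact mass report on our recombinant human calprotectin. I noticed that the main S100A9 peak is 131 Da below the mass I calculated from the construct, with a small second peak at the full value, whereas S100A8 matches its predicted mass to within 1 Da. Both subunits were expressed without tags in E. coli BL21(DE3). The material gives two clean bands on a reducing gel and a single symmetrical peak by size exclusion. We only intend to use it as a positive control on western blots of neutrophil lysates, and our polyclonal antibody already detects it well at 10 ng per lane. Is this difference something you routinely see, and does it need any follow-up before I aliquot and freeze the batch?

Yes, this is routine, and it needs no follow-up. A loss of 131 Da matches removal of the initiator methionine by E. coli methionine aminopeptidase, and the small peak is the fraction that kept it.

The enzyme acts when the second residue is small, as it is in S100A9. S100A8 has a bulkier residue there, so it keeps its methionine. The difference won't noticeably affect migration or detection by your polyclonal.

Go ahead and freeze small aliquots at −80 °C, keeping the stock concentrated to limit losses on plastic. On your blots, neutrophil lysates may show an extra S100A9 band just below the recombinant one, because they also contain a naturally shorter isoform.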